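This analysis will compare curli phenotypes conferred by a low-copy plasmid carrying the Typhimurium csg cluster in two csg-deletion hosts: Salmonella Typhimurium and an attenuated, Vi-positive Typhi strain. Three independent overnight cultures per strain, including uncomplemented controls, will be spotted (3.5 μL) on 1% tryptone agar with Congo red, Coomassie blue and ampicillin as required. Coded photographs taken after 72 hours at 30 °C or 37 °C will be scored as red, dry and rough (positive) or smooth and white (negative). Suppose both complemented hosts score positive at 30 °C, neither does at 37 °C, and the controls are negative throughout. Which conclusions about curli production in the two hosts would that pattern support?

If this comparison misled you, the likeliest place would be the white colonies at 37 °C. Your deletion controls show what no curli looks like, but not whether a little curli would be visible. Tryptone without added salt favours Vi expression, so the capsule could conceivably soften the texture or limit dye binding in Typhi. To explain your pattern, however, it would have to hide abundant curli completely at 37 °C while permitting a full phenotype at 30 °C. Typhimurium has no Vi and loses the phenotype too, as expected from the usual temperature control of csgD. Weak production could be missed, but wholesale masking is unlikely.

The positives could also mislead, because the plasmid supplies CsgD, which stimulates cellulose as well as curli. The deletion controls would lack both. However, cellulose alone typically gives pink colonies on this dye mixture, and Typhi generally has a defective cellulose pathway. Red, dry, rough growth is therefore good evidence of curli, although differences in wrinkling between hosts would not measure its amount.

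Finally, ampicillin is destroyed around a dense spot, so plasmid loss could go unnoticed. Uniformly white colonies would require early, extensive loss in every culture of both hosts, and only at 37 °C. Unless the replicon is temperature-sensitive, occasional pale sectors are much more plausible.

The pattern would support the conclusion that both hosts can express and assemble curli from the Typhimurium cluster at 30 °C, and that production is off or below this assay's detection limit at 37 °C on this medium. This Typhi strain therefore supplies the necessary host functions, and Vi does not prevent the phenotype at 30 °C. It would not establish equal yields, the functionality of Typhi's own cluster, or absence of curli during infection. You would need a CsgA immunoblot after formic acid treatment only to compare amounts or look for traces at 37 °C.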